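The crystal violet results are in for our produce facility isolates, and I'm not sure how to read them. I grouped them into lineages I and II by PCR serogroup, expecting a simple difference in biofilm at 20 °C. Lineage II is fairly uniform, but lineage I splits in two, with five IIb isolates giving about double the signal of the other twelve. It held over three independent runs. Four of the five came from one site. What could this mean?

My best bet is that the five include one good biofilm-forming clone, sampled repeatedly at that site. Serogroup IIb spans several clonal complexes, including CC3, CC5 and CC87, and biofilm often varies as much within lineages as between them. Three runs make the difference credible, but it could arise in four ways:

- The four from one site may be a single resident strain. Sequence all 17 presumed lineage I isolates if you can, or use MLST as a cheaper first pass. About seven or fewer cgMLST differences, with recovery months apart, would suggest persistence or repeated introduction.
- They may not be lineage I. IIb usually is, but lineage III can be common in produce facilities, and some strains carry the IIb marker, ORF2819, so repeating the PCR won't tell you. If their STs fall outside established clonal complexes, place them in a sequence tree with references from all four lineages and regroup accordingly.
- Unrelated strains may share a trait that improves attachment. This becomes likelier if the five have different STs, and makes the isolate from elsewhere particularly informative.
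- They may simply grow better or retain more dye, since crystal violet also stains matrix and dead cells. Read OD600 before washing, and count viable attached cells in parallel wells.

Check collection dates and swab locations first, since that costs nothing. If you used the same plate layout each time, shuffle it once to exclude edge effects.

For reporting, plot each isolate and count near-identical ones as one strain, so they don't inflate the lineage comparison. If the four do match, look for a harborage point at that site, and test on stainless steel coupons before attributing their survival to biofilm.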